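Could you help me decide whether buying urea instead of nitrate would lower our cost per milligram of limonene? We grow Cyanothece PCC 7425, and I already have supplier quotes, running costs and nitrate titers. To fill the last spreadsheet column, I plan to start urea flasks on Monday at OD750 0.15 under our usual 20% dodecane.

Monday's plan could make urea look needlessly expensive. Although nitrate cultures tolerate dodecane, thin urea cultures are set back by it and lose more production than prompt trapping preserves. Give them about 72 hours before adding solvent. Evidence for that timing is slim, so check growth against immediate-addition and solvent-free flasks, all in triplicate. Take the schedule that recovers the most limonene per liter of culture, then divide cost per liter by that titer. Until you have measurements, budget for at most about half your nitrate yield, even with the wait.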